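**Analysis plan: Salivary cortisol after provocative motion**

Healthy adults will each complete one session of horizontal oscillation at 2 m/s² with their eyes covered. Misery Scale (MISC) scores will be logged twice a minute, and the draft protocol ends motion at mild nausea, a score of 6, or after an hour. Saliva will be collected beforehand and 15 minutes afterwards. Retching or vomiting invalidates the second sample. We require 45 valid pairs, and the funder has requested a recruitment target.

**Recruitment.** We will enrol 60 people, plus an allowance for ordinary dropout. Enrolling 45 would assume that halting at mild nausea protects every sample. However, MISC only ranks symptoms, and the passage from 6 to vomiting can take under half a minute, even following a plateau.

Expected losses equal enrolment multiplied by risk, for which we adopt 6–25% per session. The upper value gives 45/(1 − 0.25) = 60 recruits, with roughly 4–15 losses. Almost all participants are likely to reach 6 at this intensity. Consent and cleaning provision will assume 15 cases.

**Endpoint.** Because our question concerns nausea, we accept vomiting as an expected event. Should the ethics committee disagree, motion will end at the first score of at least 5, or at 4 if avoidance takes priority. These alternatives are unvalidated, cannot ensure prevention, and would restrict our question to earlier symptoms. Participants will announce every change without awaiting a prompt.

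**Trajectories.** We will fit MISC = a·t^b against time t for each individual. Values of b above 1 will flag acceleration, which accumulation models with fast and slow pathways forecast particularly badly because they always approach a plateau. Lower values will not count as evidence of safety, and no forecast will justify additional exposure.

**Susceptibility.** Steadily rising responses will be summarised as final MISC divided by duration. Model fits through MISC 3 will be used to compare people whose samples are lost with those retained. Fits through 2 carry too little information.

**Internal pilot.** The planning range is weakly supported and derives from young, predominantly male, susceptible people moved fore and aft at 0.3 Hz without vision. We will therefore review enrolment and the endpoint after 15 participants, recording symptoms throughout recovery and counting events per person and per session. Zero events would still permit a risk near 3/15, or 20%, and will not reduce the target.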